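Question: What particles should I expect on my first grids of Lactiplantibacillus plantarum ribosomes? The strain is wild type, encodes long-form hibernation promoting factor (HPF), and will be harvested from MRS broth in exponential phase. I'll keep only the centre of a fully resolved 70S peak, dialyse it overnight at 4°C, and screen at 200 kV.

Best answer: Most people would ask about spillover from heavier fractions, but your narrow cut of a resolved peak makes that unlikely. It only establishes purity at collection, however. An unfixed sample can keep reacting, even when cold, trading its starting form for later ones. Drug analysts meet this when a metabolite disappears during lengthy plasma processing, probably by becoming another compound that they expected anyway.

Your starting form is the single ribosome. Because long HPF is dimeric, a ribosome can carry it at 70S and probably use the free end to bind a vacant partner later. You could have fewer monomers than expected, and discard good pairs as clumps.

In Lactococcus lactis, even exponential 70S fractions can display many true 100S dimers after dialysis. For your species that is a suspicion, so plan for both forms and don't advertise the sample as dimer-free. Hand-count a subset of micrographs and see whether pairs repeatedly meet through their 30S subunits. Also put some dialysed material back on a gradient: a fresh 100S peak would show that dimers were already in the tube.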